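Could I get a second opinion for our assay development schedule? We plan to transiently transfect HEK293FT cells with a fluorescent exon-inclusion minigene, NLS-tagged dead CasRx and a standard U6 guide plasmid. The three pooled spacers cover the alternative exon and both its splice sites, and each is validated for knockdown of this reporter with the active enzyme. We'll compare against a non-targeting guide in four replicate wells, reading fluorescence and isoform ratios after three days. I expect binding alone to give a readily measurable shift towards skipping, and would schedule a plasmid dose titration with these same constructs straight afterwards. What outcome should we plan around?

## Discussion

Can binding alone change splicing? Yes. Dead CasRx is a bulky RNA-binding protein, and placing it over splice sites or exonic enhancers can obstruct exon recognition. Covering the exon and both junctions gives it several chances to do so.

Does knockdown prove that the guides will work this way? Not entirely. Cleavage needs only a brief encounter, while blocking needs occupancy before the splicing decision. Still, the validation shows that the guides are expressed, load into the protein and recognise this reporter. That removes several common causes of failure.

Will the complex be in the right compartment? It should be. The protein has an NLS, and U6 transcripts are made in the nucleus and tend to stay there. Does inactivation prevent guide maturation? No, because CasRx processes its guides independently of the catalytic residues used for target cleavage.

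Could abundant reporter RNA overwhelm the effector? That could limit the size of the shift. However, HEK293FT cells transfect well, and cells that take up one plasmid usually take up the others. The planned titration addresses this balance anyway. Could fluorescence mislead? Protein made early will linger, and binding within the exon could affect translation. Three days gives the effect time to develop, and the isoform ratios provide a direct check on splicing.

Is there room to see a change? There should be, provided the reporter includes the exon appreciably at baseline. Nothing described suggests otherwise, and the non-targeting wells will show it.

I would plan around a clear but partial shift towards skipping, measurable with four wells. I am fairly confident of the direction and less sure of the magnitude. Go ahead as planned, and keep the dose titration scheduled straight afterwards with the same constructs.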